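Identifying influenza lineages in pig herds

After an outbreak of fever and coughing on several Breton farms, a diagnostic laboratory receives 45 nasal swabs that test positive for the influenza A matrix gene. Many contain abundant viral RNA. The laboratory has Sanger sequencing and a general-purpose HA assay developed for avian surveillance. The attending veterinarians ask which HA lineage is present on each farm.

Abundant RNA does not ensure an HA product. Avian-validated universal primers may type only about one European swine swab in seven, probably because they mismatch swine lineages. Provide each lineage with its own primers instead. From separate, recent regional alignments of H3 and avian-like, human-like and pandemic H1, design four pairs with little degeneracy and closely matched 3′ ends. Each should amplify 180–230 bases across the cleavage site. Pool them at 0.2 µM per primer and sequence the product. Overall recovery may approach three quarters, although this estimate is tentative and needs a local pilot.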